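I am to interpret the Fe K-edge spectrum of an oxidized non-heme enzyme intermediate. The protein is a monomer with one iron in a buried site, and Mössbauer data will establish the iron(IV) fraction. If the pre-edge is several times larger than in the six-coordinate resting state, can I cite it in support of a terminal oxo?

I first need to ask what else could be competing for this assignment. Large areas become ambiguous when the choice is between open and closed diiron(IV) cores, because calculations make a lopsided closed core with terminal hydroxide as intense as an open one. But this protein holds a single buried iron. There is no second metal to bridge to, so I have no closed diiron candidates to build and no Fe–Fe distance to test.

The ordinary reasoning applies. A short iron–oxo bond takes the site far from centrosymmetry, mixes 4p character into the 3d orbitals and strengthens the pre-edge.

I will check successive scans for photoreduction, normalize the edge jump and subtract the contribution of any resting enzyme using the Mössbauer fractions. Then I will fit the background and pre-edge peaks, and compare area and energy with known mononuclear iron(IV)-oxo complexes processed identically. If they agree, I will cite the pre-edge as support for the terminal oxo.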